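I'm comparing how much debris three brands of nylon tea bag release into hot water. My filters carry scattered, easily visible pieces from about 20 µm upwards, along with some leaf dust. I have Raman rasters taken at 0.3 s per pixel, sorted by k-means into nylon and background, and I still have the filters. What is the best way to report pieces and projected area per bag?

Go back to the filters. At that exposure, faint margins and whole pieces tend to land in the background cluster, possibly costing half your count and more of your area.

Photograph each filter in darkfield, detect pieces by local thresholding, and verify the detection against fields you mark yourself. Give each piece a roughly 20 s spectrum near its middle. Report the number matching nylon and their summed photographic area per bag. Not every lab sees the same shortfall, so lay one raster over its photograph and check what it missed.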